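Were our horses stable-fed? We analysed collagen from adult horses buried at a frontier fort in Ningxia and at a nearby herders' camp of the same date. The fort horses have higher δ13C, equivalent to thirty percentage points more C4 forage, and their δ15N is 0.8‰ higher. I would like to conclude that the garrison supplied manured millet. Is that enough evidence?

Not yet. Wild C4 herbs can naturally exceed nearby C3 herbs in δ15N, so pasture alone may raise both measurements. Subtract the plant offset times the difference in C4 intake first. Using 2.3‰ for grassland like yours, 2.3 × 0.30 accounts for about 0.7‰ of your 0.8‰.

Try 1–5‰ to cover different species, plus zero and below, and include your sampling and dietary errors. Unless the remainder is clearly positive, grazing suffices, though millet remains possible. Published findings are mixed, so check the offset in local unmanured plants.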